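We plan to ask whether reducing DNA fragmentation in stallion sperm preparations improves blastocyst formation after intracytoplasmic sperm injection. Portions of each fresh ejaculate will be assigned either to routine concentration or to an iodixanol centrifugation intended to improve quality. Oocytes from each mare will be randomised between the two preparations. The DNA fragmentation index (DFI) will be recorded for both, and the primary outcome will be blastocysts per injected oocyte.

The embryo comparison answers our question only if the two preparations differ in fragmentation. Collecting sperm from a 40% iodixanol cushion will not create that difference, even after passage through 20%, because dead and fragmented cells float there with the good ones. Similar blastocyst rates would then say nothing about the value of lowering DFI. The cushion will therefore serve as the control, and the treatment will separate sperm at 30%, which is denser than most good cells and lighter than most damaged ones.

For the treatment, 60% OptiPrep stock will be combined with isotonic buffer at 2:1 and 1:2 to give 40% and 20% solutions. Gel-free semen will be diluted 1:1 in warm extender and then 1:1 in stock. A 15 ml tube will receive, from the bottom upward, 2 ml each of 40% solution, this 30% suspension and 20% solution. After 20 minutes at 1,000 × g and room temperature, the operator will discard the surface band and aspirate the 20%/30% interface without disturbing the band below.

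Count, DFI, progressive motility and morphology will be reported for the starting semen and both preparations. We anticipate that treatment will lower DFI by roughly two-thirds and retain slightly over half the sperm. For highly fragmented ejaculates, we anticipate a final DFI near 5% and will budget for recovery of about one-fifth.

Embryos will be scored blind to preparation. Blastocyst formation will be analysed by mixed logistic regression, with preparation as a fixed effect and mare, stallion and ejaculate as random effects. The estimate will be given with its 95% confidence interval.

Selection also raises progressive motility and normal morphology by some 10–15 percentage points, so a benefit cannot be assigned to DNA integrity alone. Nor do improved laboratory measures guarantee more pregnancies. We will report the result as the effect on blastocyst formation of using sperm from the 20%/30% interface.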